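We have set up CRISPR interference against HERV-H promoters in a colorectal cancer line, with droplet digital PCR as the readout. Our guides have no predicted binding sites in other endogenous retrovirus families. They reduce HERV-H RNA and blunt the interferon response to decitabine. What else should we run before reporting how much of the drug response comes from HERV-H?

An estimate made today could exaggerate HERV-H's share, because other families may have gone quiet with it. Even perfectly targeted repression could weaken interferon or NF-κB signaling and so withdraw a stimulus from distant retroviral promoters. Guide prediction cannot see this. Cross-family decreases have only slight support, from hairpin work, and their cause is unsettled, so let your samples decide.

Add about five families that are expressed or induced by decitabine in your line, making sure that some are distant from HERV-H. Align and group their copies, then place assays in conserved regions that will not detect HERV-H. Run every guide separately, with drug and vehicle, and include no-reverse-transcriptase wells.

For each family, divide its concentration by the reference-gene concentration. Divide that ratio by the corresponding ratio for the non-targeting guide to obtain the fraction remaining. Calculate confidence intervals across biological replicates, and declare a family unaffected only if a meaningful fall is excluded.

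If additional families are down, report that targeting HERV-H lowered several families and blunted the response. HERV-H's own share then remains unresolved.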